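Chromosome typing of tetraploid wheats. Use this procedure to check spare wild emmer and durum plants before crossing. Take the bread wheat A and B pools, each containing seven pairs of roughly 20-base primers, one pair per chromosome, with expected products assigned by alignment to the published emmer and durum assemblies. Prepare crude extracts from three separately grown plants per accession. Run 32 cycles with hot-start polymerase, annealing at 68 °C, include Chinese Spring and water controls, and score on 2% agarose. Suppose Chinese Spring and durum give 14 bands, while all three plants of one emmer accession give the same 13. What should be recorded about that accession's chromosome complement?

Let's ask what could remove one band. We could have lost a chromosome, but we would need to lose both copies, because a monosomic plant still amplifies. Tetraploid wheat tolerates nullisomy poorly, so three ordinary plants all lacking the same pair would be extraordinary.

Now consider the primer sites. We designed these for bread wheat, and wild emmer is very diverse, so one published assembly cannot vouch for every accession. At 68 °C, a 20-base primer has little margin, and a substitution near its 3′ end or a small indel can abolish the product. Because emmer self-pollinates, we would expect all three plants to be homozygous for the same variant. Their agreement makes a bad extract unlikely, but does not favour chromosome loss. Our controls only show that the primers work on other alleles.

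We should record 13 of 14 markers amplified, with a probable null allele at the named locus and a complement presumed normal (2n = 28, AABB), with that chromosome unconfirmed. We should not record it as missing. To confirm, we can run that pair alone at roughly 58–60 °C and test another marker on each arm, adding a root-tip count if the cross requires verified euploidy.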